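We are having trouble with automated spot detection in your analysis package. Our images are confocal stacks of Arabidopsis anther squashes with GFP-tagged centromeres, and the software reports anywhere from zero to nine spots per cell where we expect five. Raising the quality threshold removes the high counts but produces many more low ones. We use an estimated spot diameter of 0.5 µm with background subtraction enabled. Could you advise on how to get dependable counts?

The likeliest problem is that one threshold is being applied to cells with very different signal and background. Restrict detection to nuclei in intact, late uninucleate microspores, excluding the autofluorescent walls. Younger spores can be unlabelled or carry an autofluorescent dot, and dividing ones show doublets. This may vary between lines and setups, so check your stages against wild type. Diploid anther cells can legitimately show up to ten spots.

Next, inspect the detections in about 20 hand-counted cells. Spots outside nuclei need tighter masking. Duplicates above one another need a larger axial diameter, around 1 to 1.5 µm. Merged neighbours need a smaller lateral diameter, so try 0.3 to 0.4 µm. Zeros suggest dim or nonexpressing cells, which should be excluded by a fixed rule.

Also check the voxel calibration, aiming for 0.1 µm pixels and 0.3 µm steps through whole nuclei. Then retune the threshold against your manual counts and report the mode per plant, since occasional fours are normal.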